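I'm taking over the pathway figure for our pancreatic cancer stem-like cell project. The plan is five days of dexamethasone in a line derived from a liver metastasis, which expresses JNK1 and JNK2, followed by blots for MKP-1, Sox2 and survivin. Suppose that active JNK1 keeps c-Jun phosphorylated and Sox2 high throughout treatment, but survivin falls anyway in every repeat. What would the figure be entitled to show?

People will ask whether the construct fades over five days, but sustained c-Jun phosphorylation would answer that.

I'm more concerned that the inhibition is broader than the repair. Kinases can share a test substrate and still have different responsibilities, so proving that one is working says little about what its idle relatives would normally maintain.

MKP-1 could still be holding JNK2 down, which I'd need to check, since JNK activity can fluctuate during the first days of treatment. If I drew an arrow to survivin that bypassed JNK, I'd be excluding an isoform that we had never tested. It is also the likeliest candidate. The limited evidence in this cell type ties Sox2 mainly to JNK1 and survivin mainly to JNK2, so a split between them probably explains the pattern.

For now, the legend could say that JNK1 is insufficient to preserve survivin, with a question mark on the route. To remove it, I'll first knock down each isoform alone, confirm specificity and compare both outputs. I'll also see whether two distinct JNK inhibitors lower survivin, and whether receptor knockdown and MKP-1 knockdown each soften the steroid's effect. Agreement would earn a dashed arrow through JNK2. I'll make it solid only if active JNK2 preserves survivin during treatment.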